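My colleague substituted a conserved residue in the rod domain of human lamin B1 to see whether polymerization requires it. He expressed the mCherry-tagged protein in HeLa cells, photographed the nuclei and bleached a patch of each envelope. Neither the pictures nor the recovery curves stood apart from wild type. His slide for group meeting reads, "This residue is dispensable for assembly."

Checking rim localization and then confirming it by photobleaching is customary, but lamin's farnesyl anchor can make both look normal by holding poorly assembled protein on the membrane. He should block farnesylation in both mutant and wild type with a CaaX cysteine-to-serine change, then repeat the measurements on all four constructs, comparing within each background at similar expression. A defect confined to the unanchored mutant would suggest masking, which is plausible but unproven for human lamins. Meanwhile, the slide should read, "No difference detected in farnesylated protein; anchoring could conceal a defect."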